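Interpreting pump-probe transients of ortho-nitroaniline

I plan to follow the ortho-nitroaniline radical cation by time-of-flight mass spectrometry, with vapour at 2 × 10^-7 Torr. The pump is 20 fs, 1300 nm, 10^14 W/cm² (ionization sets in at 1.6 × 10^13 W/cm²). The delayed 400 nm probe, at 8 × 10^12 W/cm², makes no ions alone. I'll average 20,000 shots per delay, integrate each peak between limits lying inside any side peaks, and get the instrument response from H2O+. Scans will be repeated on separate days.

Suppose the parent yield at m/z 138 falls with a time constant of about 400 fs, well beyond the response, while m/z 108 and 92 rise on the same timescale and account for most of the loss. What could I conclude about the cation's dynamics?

In this method the pump creates the cation, and the probe, being too weak to ionize, acts on ions that are already present. They reach the detector microseconds later, so the delay dependence reports how readily the cation absorbs 400 nm light and goes on to fragment at each stage of its early motion.

With the pump at about six times the ionization threshold, some dications could form, and their fragments might appear at m/z 108 or 92. To mislead you, they would have to supply much of the change in those peaks. However, a dication splitting into two charged pieces releases several electronvolts, which sends most of the detected fragments into side peaks outside your integration limits. More decisively, the intact dication appears at m/z 69, so it cannot explain depletion at 138. The fragments rise as the singly charged parent falls and account for most of its loss, which ties the transient to the monocation.

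You could therefore conclude that the radical cation evolves, with a time constant of about 400 fs, into a geometry or electronic state that is more readily photodissociated at 400 nm. Since this is well beyond the instrument response, it reflects molecular dynamics after ionization. The fragment at m/z 108 corresponds to loss of NO, which requires rearrangement, usually through a nitrite form. The fragment at m/z 92 corresponds to net loss of NO2. Their shared timescale suggests that both channels are fed by the same evolving population.

The 400 fs is the time taken to become more susceptible to the probe, and the bonds themselves may break much later. Nitro group twisting and hydrogen transfer from the amino group are plausible motions behind it, and calculated cation absorption along those coordinates would help you choose between them.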